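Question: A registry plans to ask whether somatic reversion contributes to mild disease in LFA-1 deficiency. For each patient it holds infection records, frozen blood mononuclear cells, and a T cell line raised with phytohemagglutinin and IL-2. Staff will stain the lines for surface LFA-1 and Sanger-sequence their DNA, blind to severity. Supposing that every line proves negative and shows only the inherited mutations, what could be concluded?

Model answer: The survey infers absence in a patient from absence in cells descended from a sample. Propagation selects for the ability to divide, so it can erase a population before any test is applied. Two tests that agree offer no protection when both use the same selected material.

Here the selecting step is the making of the lines. Revertants in LFA-1 deficiency can be a small memory population that fails to proliferate with phytohemagglutinin or CD3/CD28, whereas deficient T cells expand normally. The evidence comes from few patients, and terminal differentiation is only a proposed explanation. Nondividing cells starting at 2% would be down to about 0.1% after the others had grown just 20-fold. Mosaic and nonmosaic patients would look alike, and the registry might wrongly declare reversion absent and irrelevant to severity.

The result would show only that the lines are usable as deficient material. To answer its question, the registry must look in uncultured cells. Staff should thaw the mononuclear cells and stain them without expansion, measuring LFA-1 within naive and memory subsets and including γδ, CD4 and CD8 markers. Positive and negative cells should be sorted and sequenced directly, with no attempt to grow them first, looking for restored sequence or compensatory changes. Those frequencies are the ones to compare with the infection records.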